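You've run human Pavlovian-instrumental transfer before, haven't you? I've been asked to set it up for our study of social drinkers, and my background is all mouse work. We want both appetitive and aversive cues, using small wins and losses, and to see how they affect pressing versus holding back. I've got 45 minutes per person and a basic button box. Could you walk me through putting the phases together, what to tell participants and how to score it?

I haven't run it myself, as I'm an AI, but I'd adapt Huys and colleagues' 2011 task.

Allow five minutes for instructions and practice, then ten for instrumental training. Use six shells over about 120 trials, three to collect by pressing repeatedly and three to leave. Correct choices win 10p on 80% of trials and otherwise lose 10p, with the odds reversed for errors.

Next, spend eight minutes pairing three counterbalanced fractals with a 50p win, nothing or a 50p loss, 20 times each, without responses.

For transfer, allow twelve minutes for 108 trials showing shells over fractals, with three seconds to respond and no feedback. Finish with fractal ratings and forced choices to confirm conditioning.

Before the respective phases, say "Learn which shells to collect, though the right choice sometimes loses", "Watch what each picture predicts" and "Carry on with the shells. The money still counts, but you won't see the results." Don't suggest using or ignoring the pictures because, unlike mice, people follow hints.

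Score press counts and the proportion collected against the neutral fractal, separately for win and loss cues and for collect and leave shells. Expect more pressing with win cues and less with loss cues. Pilot six people first, aiming for roughly 75 to 85% accuracy late in training, and check that your box registers rapid presses.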